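If you were a population geneticist, you'd naturally assume that a model which passes its fit test gives a usable date for a species' expansion. But give a one-expansion model DNA shaped by two, and it follows whichever signal dominates. Neighbouring sites can get wildly different dates, and every fit passes.

Now walk over to the MRI suite, where someone is estimating muscle fibre size from the movement of water. She fixes the unhindered diffusion rate a little too high, and the fit obligingly shrinks the fibres. Both researchers have nailed down one piece of a model, and the loose pieces have shifted to suit.

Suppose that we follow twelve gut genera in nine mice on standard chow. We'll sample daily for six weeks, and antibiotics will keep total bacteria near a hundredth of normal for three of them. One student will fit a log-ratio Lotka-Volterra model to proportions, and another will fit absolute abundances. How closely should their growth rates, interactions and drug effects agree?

Ask what the first student has nailed down. It's total load, which her model sets to 1 every day. That is her single expansion, her fixed diffusion rate, and something adjustable has to give.

Which thing? You'll want to say the interactions, because load multiplies nothing else. Here the analogy runs out, and you need to be told. Drug effects agree very well, interactions fairly well, and growth rates may not agree at all. Her fastest grower could be his laggard. Probably the intercept soaks up the missing load effect, though that is untested and the mouse evidence is slim.

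So have them divide the totals by the overall mean and compute the variance. This design should give roughly 1, and at or above that, she shouldn't interpret her growth rates. To see the damage, they should both use ridge regression, subtract the reference genus's parameters from his fit, and correlate each class of parameter separately.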